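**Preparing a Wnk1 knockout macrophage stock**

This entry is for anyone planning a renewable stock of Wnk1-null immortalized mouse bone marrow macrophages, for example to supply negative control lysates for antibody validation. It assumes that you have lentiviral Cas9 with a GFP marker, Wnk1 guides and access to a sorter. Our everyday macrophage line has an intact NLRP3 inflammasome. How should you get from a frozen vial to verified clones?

The usual practice is to edit the everyday line and clone it, but for Wnk1 this recovers no nulls. The barrier depends on the NLRP3–ASC–caspase-1 pathway, so the first step decides the outcome.

1. Thaw a line deficient in NLRP3, ASC or caspase-1, because each allows null clones to be recovered. RIPK1 deficiency does not. Anyone who needs a functional inflammasome should instead use Cre deletion in floxed cells for a short assay.
2. Transduce with Cas9 and exon 1 guides, then sort for GFP to exclude cells that missed the vector.
3. Grow and screen 18–36 single-cell clones. Only about a fifth will be null, so a handful could miss them.
4. Sequence the target, since GFP shows delivery and does not establish genotype.
5. Blot candidates beside the parent to verify protein loss. Run a 4–20% gradient gel and transfer for 16 hours at 20 V and 4 °C, which suits this large protein.
6. Record the parental deficiency for later users, and freeze only clones that pass both tests.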